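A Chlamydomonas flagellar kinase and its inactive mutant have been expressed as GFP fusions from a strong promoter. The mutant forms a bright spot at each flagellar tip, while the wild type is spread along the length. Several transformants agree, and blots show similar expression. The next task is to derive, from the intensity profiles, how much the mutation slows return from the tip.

At steady state, tip amount equals delivery rate times residence time. Residence includes any time spent held by weak GFP self-association, which increases with local concentration. If only the mutant becomes concentrated enough, the calculated delay could come from GFP, despite matched blots and agreeing transformants.

Before fitting, rebuild both proteins with an unrelated monomeric tag, such as mCherry, and compare all four at similar expression. Model the accumulation only if it survives. Otherwise, omit it as a likely tag artifact, and check by antibody staining of the untagged mutant.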